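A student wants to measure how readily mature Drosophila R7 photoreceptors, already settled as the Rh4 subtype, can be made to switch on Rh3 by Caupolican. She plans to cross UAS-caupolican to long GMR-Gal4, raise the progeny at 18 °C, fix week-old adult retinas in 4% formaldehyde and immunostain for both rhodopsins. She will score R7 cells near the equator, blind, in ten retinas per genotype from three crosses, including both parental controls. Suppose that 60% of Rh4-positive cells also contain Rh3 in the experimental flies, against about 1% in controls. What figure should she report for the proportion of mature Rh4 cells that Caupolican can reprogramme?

Let's draw a timeline and mark when Caupolican arrives. Long GMR-Gal4 becomes active behind the morphogenetic furrow in the larval eye disc. R7 cells choose their subtype later, and rhodopsins appear only late in pupal life. Raising the flies at 18 °C weakens Gal4 but doesn't switch it off. So the cells we score have had extra Caupolican since before they were Rh4 cells.

Now what differs from the parental controls? We want the difference to be Caupolican acting on a settled cell, but the experimental cells also have a different developmental history. Fixing both groups at one week doesn't cancel that. Iroquois factors such as Caupolican normally permit Rh3 co-expression in dorsal Rh4 cells, so early expression could simply establish that state at the equator. These cells may never have expressed Rh4 alone, and that could account for the entire effect.

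Could we instead be seeing general damage from the driver? It would have to turn 1% co-expression into 60%, which is implausible with a mild driver at 18 °C and a normal driver-only control. A specific Caupolican effect is much likelier, but that doesn't tell us whether mature cells can respond.

So she has no figure to report for mature reprogramming. She can report that 60% of equatorial Rh4-positive cells co-express Rh3 after Caupolican expression from development onward, against about 1% in controls. To get the number she wants, we would add tub-Gal80ts, rear at 18 °C, and shift adults several days old to 29 °C for a week or two. We would confirm that Rh3 co-expression is at baseline before the shift, verify induction, and compare with unshifted siblings and shifted parental controls. Counting Rh4 cells as a fraction of all R7s would also reveal any that had switched completely and dropped out of our denominator.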